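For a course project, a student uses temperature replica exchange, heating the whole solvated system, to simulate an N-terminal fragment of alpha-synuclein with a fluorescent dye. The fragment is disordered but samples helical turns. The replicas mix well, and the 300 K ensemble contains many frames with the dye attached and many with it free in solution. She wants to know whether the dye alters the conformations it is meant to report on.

Run the fragment without dye under matching conditions, and judge both size and helicity against that apo ensemble.

Question 1. Why pay for another run when dye-free moments are already available?

Those frames may be a skewed sample, whichever way the replicas are heated. Their radius of gyration (Rg) can exceed apo by around 1 Å while convergence looks good, making a harmless dye appear to compact the chain. The offset's size and direction are uncertain, so she should measure it and check it with independent repeats.

Question 2. How should she measure the size change?

She keeps the force field, box and ladder identical and the length similar. At 300 K, she selects frames with dye–protein heavy atoms within about 6 Å and calculates Rg(bound) − Rg(apo), adding blocking errors in quadrature.

Question 3. Would a result within error clear the dye?

No, because compact helical conformations can multiply without moving the mean. She should plot −RT ln P(Rg, Sα), where Sα smoothly counts helical six-residue windows, and compare the compact helical population in bound and apo ensembles using several boundaries.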